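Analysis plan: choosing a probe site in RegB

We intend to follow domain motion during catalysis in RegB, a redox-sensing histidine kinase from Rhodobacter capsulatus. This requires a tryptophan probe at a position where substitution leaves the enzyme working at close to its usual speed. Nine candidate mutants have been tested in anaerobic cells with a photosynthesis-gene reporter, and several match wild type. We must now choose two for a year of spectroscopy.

Measure autophosphorylation of the purified candidates before choosing any. Residual activity can sustain full reporter output, so even well-replicated cell data and normal protein levels could commit us to studying a crippled enzyme.

Run at least three [γ-32P]ATP time courses in the linear range, alongside wild type and a control with alanine replacing the phosphoaccepting histidine. Fit background-subtracted label per protein against time, and divide each slope by that of wild type. Advance the two candidates closest to one, provided that their confidence intervals lie above a preset cutoff outside wild-type scatter.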